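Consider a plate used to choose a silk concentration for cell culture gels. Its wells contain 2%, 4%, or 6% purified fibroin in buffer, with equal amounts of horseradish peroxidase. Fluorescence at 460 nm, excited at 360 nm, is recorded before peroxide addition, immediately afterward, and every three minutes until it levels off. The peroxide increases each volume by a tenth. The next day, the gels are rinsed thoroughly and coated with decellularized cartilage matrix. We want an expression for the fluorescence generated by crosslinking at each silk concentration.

Subtract from each well its own first reading after peroxide addition. To see why this suffices, write the measured signal as

F(t) = P + A(t) + X(t),

where P comes from the plate and buffer, A(t) is the protein's background fluorescence, and X(t) comes from newly formed di-tyrosine. Subtracting the reading at time zero gives

F(t) − F(0) = [X(t) − X(0)] + [A(t) − A(0)].

The constant P cancels. The remainder measures crosslinking provided that the second bracket is negligible.

That condition can fail when decellularized matrix is present during the reaction. With peroxidase and peroxide, its background can decline for around ten minutes, and more peroxide deepens the decline. The second bracket then turns negative in a way that a peroxide-free control cannot reproduce. One would need matrix-only wells with both reagents, zeroed at their minimum, and a comparison of each blend with its summed components.

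Here the matrix arrives a day after the last reading. It contributes nothing to A(t), so we make the usual assumption of a steady background and obtain

S(t) = F(t) − F(0) ≈ X(t) − X(0).

To apply this, first set F(0) to the immediate post-addition reading, since the earlier one describes a more concentrated solution. Any crosslinking before that reading is subtracted too, which is why it must be prompt. Next, calculate S(t) well by well. Then average the replicates at each silk concentration, plot the curves with their spread, and compare the plateaus. Finally, confirm separately that each formulation has set, because X(t) reports fluorescent bonds and does not establish that they form a stable network.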